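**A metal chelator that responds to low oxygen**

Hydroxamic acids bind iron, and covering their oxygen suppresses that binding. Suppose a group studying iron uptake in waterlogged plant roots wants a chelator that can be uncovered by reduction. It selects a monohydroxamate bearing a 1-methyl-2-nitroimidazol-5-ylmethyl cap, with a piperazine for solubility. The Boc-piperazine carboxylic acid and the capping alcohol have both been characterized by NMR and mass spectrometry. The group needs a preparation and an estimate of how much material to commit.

The yield of a capped hydroxamate depends on the stability of the intermediate that delivers the cap. Benzyl and nitrobenzyl groups can be delivered as O-substituted hydroxylamines and coupled to an acid. The hydroxylamine bearing this nitroimidazole is unstable, which makes that familiar route a poor choice. Neither the rate nor the mechanism of its decay is established, so speed and cooling are uncertain remedies.

The cap should therefore be delivered as a chloride to a preformed hydroxamic acid. Concern about N-alkylation need not prevent this, provided other nucleophilic nitrogens are protected.

Begin by activating the carboxylic acid for one hour at room temperature with 1.5 equivalents of carbonyldiimidazole in dry THF. An 18-hour treatment with 2 equivalents of hydroxylamine hydrochloride then furnishes the hydroxamic acid, typically in 50–65% yield. Prepare the chloride from the alcohol separately, with the containment appropriate to a potent alkylating agent.

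For the decisive step, hold the hydroxamic acid with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes. Introduce 1.0–1.1 equivalents of chloride and stir for 18 hours, allowing the mixture to reach ambient temperature. About 70–85% is a reasonable expectation. Because sodium hydride and DMF can react uncontrollably, the batch must remain small and must never be heated.

One cap raises the mass by 139 Da. An increase of 278 Da signals two and calls for less base and chloride. Since N- and O-linked products weigh the same, identify the oxygen-bound methylene by carbon NMR and confirm that ferric chloride no longer produces a color.

Finally, cleave Boc with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour. Purify by reversed-phase HPLC and check for free chelator, which would bind iron without any activation.

Plan on roughly four to five moles of acid per mole of final product. That estimate derives from a single cinnamic substrate, and sodium hydride may not be the best base, so try the chelator on a small scale first.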